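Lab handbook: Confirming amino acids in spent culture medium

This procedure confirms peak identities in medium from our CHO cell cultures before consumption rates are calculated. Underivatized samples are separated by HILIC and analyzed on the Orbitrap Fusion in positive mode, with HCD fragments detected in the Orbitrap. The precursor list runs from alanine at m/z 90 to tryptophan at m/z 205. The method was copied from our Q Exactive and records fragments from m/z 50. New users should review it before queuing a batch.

Keep the start at m/z 50. That setting becomes a concern on the Fusion when precursors exceed about 250, because HCD fragments above roughly five times the first mass can be poorly detected. Our largest precursor is 205, so all the ions stay below that limit.

1. Confirm that the precursor list is unchanged. The decision depends on the heaviest ion needed, and these singly charged compounds cannot give fragments above their own m/z.

2. Leave the first mass fixed at 50. This retains the fragments of proline at 70, valine at 72 and lysine at 84. Moving to 85 would discard them for no useful gain, and no second injection is needed.

3. Inject the standard mixture with the usual ion filling settings. It establishes retention times, which matter especially for isomers and for alanine, whose main fragment falls below the scan.

4. Look for tryptophan's fragment at 188 during that routine check. The fivefold figure rests on little evidence and reports from other labs are mixed, so this confirms the upper end on our own instrument.

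5. Use stepped normalized collision energies of 10, 30 and 50%, adjusting if necessary. A surviving precursor at 15–45% of the base peak usually signals an informative spectrum.

6. Compare the standards head-to-tail with references over the range both cover. A library peak below 50 should not count as a mismatch.

7. Run the batch as usual, confirming identities by spectrum and retention time together.

Revisit the setting only if the assay expands to larger metabolites. A general method would start near 85, with small fragments collected separately. Validate such a change by comparing absolute heavy-ion intensities in standards at starts of 50, 70, 85 and 100, with energy and filling held constant.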